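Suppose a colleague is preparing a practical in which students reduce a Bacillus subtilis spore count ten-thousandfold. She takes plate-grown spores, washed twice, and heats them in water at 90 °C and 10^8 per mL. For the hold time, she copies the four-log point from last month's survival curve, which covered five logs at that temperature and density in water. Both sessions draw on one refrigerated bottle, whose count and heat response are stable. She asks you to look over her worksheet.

Start by confirming which spores the curve was measured on. Here they came from the very bottle the class will use, so her shortcut is sound.

A copied time becomes unreliable when the cleanup differs between the measured spores and the treated ones. In dense aqueous suspension at 90–93 °C, crude plate-grown B. subtilis spores die more slowly than purified spores from the same harvest. Had she taken her time from a highly purified reference, these lightly washed spores could have ended the practical with too many survivors.

Her curve, however, already describes this preparation at its present purity. The stock is stable, and the density, liquid and temperature are unchanged. The four-log point also lies within the measured range, so she has not extended a line into a region where it might bend. Purifying part of the bottle for comparison would add about a week of preparation without affecting her choice.

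Approve the worksheet with her hold time, and keep "plate-grown, washed twice" on the bottle's record.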